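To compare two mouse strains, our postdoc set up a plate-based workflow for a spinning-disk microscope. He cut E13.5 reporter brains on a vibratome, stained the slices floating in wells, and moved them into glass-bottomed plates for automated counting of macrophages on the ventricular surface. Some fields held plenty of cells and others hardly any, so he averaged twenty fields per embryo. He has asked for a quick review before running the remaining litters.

The nearly empty fields are a warning. Surface macrophages are exposed once the ventricle is cut, and staining uncovered slices removes them in patches. Averaging blends intact and stripped areas into an underestimate that no uniform multiplier can fix. Switching to cryosections on slides would also shed and relocate cells.

He can keep the microscope, but must seal the surface before staining. Slice agarose-embedded, unopened brains at approximately 500 µm. Before any avoidable wash or transfer, gently drop fresh agarose over each slice, coverslip it, let it solidify and lift the coverslip away. Carry out CD206 and ZO-1 staining with that coat in place, so that cell density and placement stay close to those in the embryo.

Restrict automated counts to evenly labeled depths away from the cut faces, and normalize attached cells to surface area. Match the strains by developmental stage. Because the procedure is only lightly tested, and strains might differ in adhesion, he should compare reporter images taken before and after staining in both.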